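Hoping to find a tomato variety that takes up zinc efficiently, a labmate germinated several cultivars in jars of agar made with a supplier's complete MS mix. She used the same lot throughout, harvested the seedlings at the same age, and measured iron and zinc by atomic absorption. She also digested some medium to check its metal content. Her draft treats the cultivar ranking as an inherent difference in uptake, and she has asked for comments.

These readings come from each cultivar's response to a particular medium, and purchased MS sometimes includes citrate that the standard recipe omits. Citrate can depress iron and separate genotypes in zinc. A common lot cannot prevent this, and her medium digest cannot detect citrate. She should mix MS from its component salts and grow every cultivar with 0, 50 and 100 µM citrate at pH 5.7, beside the supplier's mix. Differences that change with citrate should be reported as conditional. Support so far is limited to Arabidopsis, so this also checks whether tomato is affected.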